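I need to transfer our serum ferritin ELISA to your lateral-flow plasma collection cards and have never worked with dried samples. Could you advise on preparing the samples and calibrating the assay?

I would elute a fixed area of the plasma zone, run it in your existing ELISA, and convert to serum equivalents using paired samples. These are starting conditions to validate.

1. Apply the specified blood volume, dry flat for at least three hours, and bag with desiccant. Freeze at minus 20 °C for longer storage, and warm before opening.
2. Cut the same area and position each time. On glass fiber, take one piece from about 5 to 20 mm beyond the red cell edge, within the plasma zone, since the first 5 mm can be much richer in protein even when it looks clean. Cards differ, so check this window by assaying ferritin in consecutive 5 mm sections. Reject hemolyzed or underfilled cards, since red cells contain ferritin.
3. Elute overnight at 4 °C with gentle shaking in kit diluent, or PBS with 0.05% Tween 20 and 1% BSA. Try 150 µL per piece, then spin and assay the supernatant.
4. Check sensitivity early. If a piece holds 5 µL of plasma, that is a 30-fold dilution, so 15 ng/mL becomes 0.5 ng/mL. If necessary, use the same window from a second strip, less buffer or a more sensitive kit.
5. Prepare kit standards in elution buffer. Dry known volumes of low, medium and high ferritin serum as controls and elute them whole, aiming for 80 to 120% recovery and CVs below 15%.
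6. Compare at least 40 card and serum pairs, including low ferritins and varied hematocrits. Fit a Deming regression and confirm it on new samples.

If recovery varies with concentration, use calibrators prepared in blood and processed on cards.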